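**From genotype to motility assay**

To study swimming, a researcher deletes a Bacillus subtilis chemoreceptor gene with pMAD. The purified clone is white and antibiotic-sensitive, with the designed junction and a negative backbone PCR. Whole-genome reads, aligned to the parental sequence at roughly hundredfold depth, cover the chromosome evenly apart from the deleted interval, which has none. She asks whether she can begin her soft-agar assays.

She can begin. When a deletion rests only on junction and vector checks, a copy of the gene acquired elsewhere during construction can go undetected, and PCR within the deleted sequence is needed. Here, deep sequencing has already sampled the entire genome. A copy at any location would have produced reads aligning to the parental gene, and there are none, so that PCR is unnecessary. She should inoculate mutant and parent into the same batch of soft agar, incubate replicate plates together and compare their spread.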